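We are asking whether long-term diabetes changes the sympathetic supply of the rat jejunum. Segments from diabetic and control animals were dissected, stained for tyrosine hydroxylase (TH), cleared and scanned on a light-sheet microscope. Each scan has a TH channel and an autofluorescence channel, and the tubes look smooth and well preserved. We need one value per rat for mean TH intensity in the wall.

Inspect each segment as a 3D surface, and measure only wall that retains both nerve plexuses, with incoming bundles cut away. The reason follows from what the mean contains.

Let the outer muscle and myenteric plexus have volume M and mean intensity m, and let the submucosa have volume S and mean s. Complete wall gives

mean = (Mm + Ss) / (M + S).

Dissection can peel off the muscle together with its plexus. As M shrinks, total signal falls and the mean moves toward s, which is probably lower. Exposed submucosa looks like a normal outer surface, so avoiding visible tears does not protect you.

Mesenteric bundles of volume B and intensity b add Bb to the numerator and B to the denominator. Because b is very high, the mean rises. An outline drawn with TH hidden can easily include them.

Comparing rats therefore requires M to be complete and B to be zero. Process matched jejunal sites together, then work with coded files.

1. Build whole-segment surfaces from both channels.
2. Rotate them, looking for ledges where muscle ends.
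3. Display TH and confirm the myenteric and submucosal plexuses, consulting slices when unsure. Keep dim areas whose layers are complete.
4. Remove peeled wall, rejecting segments with nothing intact.
5. Remove bundles by following their course from outside, since a brightness threshold could erase plexus too.
6. Exclude lumen and mucosa, which can carry nonsympathetic signal.
7. Sum the original TH values within the mask and divide by its volume.

Review the masks in 3D and compare excluded fractions between groups. These exclusions rest on anatomy and examples from newborn mice, and neither bias has been quantified, so measure your rats untrimmed, trimmed and with slightly shifted boundaries. Diabetes might also alter TH content per axon, so measure fiber length in the same mask before claiming fiber loss.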